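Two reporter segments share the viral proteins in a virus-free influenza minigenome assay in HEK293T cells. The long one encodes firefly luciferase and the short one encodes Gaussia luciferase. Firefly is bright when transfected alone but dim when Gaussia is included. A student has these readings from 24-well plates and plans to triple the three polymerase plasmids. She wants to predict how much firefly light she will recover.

Let F and G be the two signals. Competition leaves each reporter a fraction of its solo output, so balance is R = (F together/G together)/(F alone/G alone). Rearranging gives F together = R × F alone × (G together/G alone). Output can therefore fall while R rises, provided F alone falls enough. Extra polymerase without nucleoprotein (NP) can do this, possibly because long templates need more NP, though that is unproven. She should test baseline, NP, polymerase and both at constant total DNA, with reporters separate and paired. Expect recovery from raising both, and claim it only if raw F together increases.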